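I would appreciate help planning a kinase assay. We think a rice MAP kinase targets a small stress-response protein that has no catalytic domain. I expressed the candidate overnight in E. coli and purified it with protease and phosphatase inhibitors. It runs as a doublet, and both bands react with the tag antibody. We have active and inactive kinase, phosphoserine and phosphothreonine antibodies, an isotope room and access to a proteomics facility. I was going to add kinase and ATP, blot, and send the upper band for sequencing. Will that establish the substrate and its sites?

It will not do so without a baseline. E. coli can phosphorylate a protein like yours, and neither antibodies nor mass spectrometry can tell that phosphate from your kinase's. The evidence is too limited to say how often this happens, so the first step matters most.

1. Test the untreated protein. Blot it with both antibodies and analyse it by mass spectrometry, allowing phosphorylation on serine, threonine and tyrosine. Phosphopeptides or signal lost after phosphatase treatment indicate real phosphate. If there is no signal, ordinary controls suffice.

2. Examine the two bands separately. The lower one may be phosphorylated too.

3. Aliquot one batch for all comparisons. Your inhibitors may have preserved bacterial phosphate, and another purification could start at a different level.

4. If you dephosphorylate, try lambda phosphatase and check each band afterwards. Removal may be incomplete even with extra enzyme, and alkaline phosphatases may do nothing visible. A surviving band therefore does not prove an antibody artefact. Remove or inhibit the phosphatase before adding kinase.

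5. Use gamma-labelled radioactive ATP for the main assay, because only newly transferred phosphate will show. Run the complete reaction beside reactions without substrate, without kinase and with inactive kinase.

6. For antibody measurements, keep exposures unsaturated and calculate the increase as (phospho-signal / substrate amount) in the complete reaction minus the same ratio without kinase. Accept it only if it is reproducible and requires ATP and active kinase. A high starting signal can hide a real gain, which is another reason to prefer the isotope.

7. Map untreated and kinase-treated samples together, using unlabelled ATP. Credit the MAP kinase only with sites that appear or increase, then mutate those sites and check that new incorporation falls.

When you write this up, list regions without peptide coverage as unknown. Do not present sites acquired in bacteria as rice sites, even if prediction software favours them.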